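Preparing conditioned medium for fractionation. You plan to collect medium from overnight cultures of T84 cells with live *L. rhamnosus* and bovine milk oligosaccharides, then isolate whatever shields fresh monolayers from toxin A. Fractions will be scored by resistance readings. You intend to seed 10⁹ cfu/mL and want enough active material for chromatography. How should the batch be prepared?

Fix the inoculum before scaling up, or you risk fractionating inactive medium. The soluble activity arises at the protective dose: protection peaks at a starting 10⁵ cfu/mL and vanishes above 10⁷.

Test the pair against toxin in tenfold steps from 10⁴ to 10⁹, directly on cells and without antibiotics. Bacteria-only and toxin-free readings cannot select the dose. Keep acidic harvests, because protective cultures reach about pH 5 and neutralizing weakens the activity.

Confirm that medium from the best inoculum protects fresh monolayers, then produce your batch at that density.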